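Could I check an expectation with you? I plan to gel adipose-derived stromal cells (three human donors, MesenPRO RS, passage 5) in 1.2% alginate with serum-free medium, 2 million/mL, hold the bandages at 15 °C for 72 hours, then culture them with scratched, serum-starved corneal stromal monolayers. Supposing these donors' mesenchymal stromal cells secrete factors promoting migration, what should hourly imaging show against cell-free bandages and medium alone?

The prediction depends on the cells coming out of storage alive and still secreting. One thought is that three days in cool alginate might change their identity, including their mesenchymal surface markers. That would take a substantial change across much of the population, though, and at 15 °C division and protein turnover are greatly slowed. Unmodified alginate is fairly inert, and you are supplying no differentiation signals. Marker intensity might shift a little, but loss of the stromal phenotype is unlikely.

Cell death or slow recovery is a more practical consideration. Encapsulated stromal cells generally tolerate a few days at this temperature, and at 2 million/mL, losing even roughly a quarter would leave plenty of secreting cells. Rewarming and diffusion out of the gel may delay the effect by some hours, but 1.2% alginate is porous enough to release many growth factors and cytokines. The gel could also affect the monolayer by releasing its crosslinking ions, which your cell-free bandages will reveal if they are stored and handled identically.

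Given your premise, I would expect faster scratch closure with the cell-containing bandages than with either control. The curves should start close together, then separate as secreted factors accumulate, roughly over the first day, with more corneal cells entering the gap and less open area at matched times. Cell-free bandages and medium alone should give slower, broadly similar closure. The three donors will probably differ in the size of the effect while agreeing in direction. Compare closure rates before the fastest wounds close, since the controls may eventually catch up.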